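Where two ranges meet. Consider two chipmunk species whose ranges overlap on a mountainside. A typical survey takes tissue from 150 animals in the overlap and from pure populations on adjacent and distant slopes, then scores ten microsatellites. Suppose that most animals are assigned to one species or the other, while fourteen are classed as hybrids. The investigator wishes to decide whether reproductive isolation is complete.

Begin by measuring how often your analysis turns pure animals into hybrids. Simulate both parental classes, F1s, F2s and backcrosses from the reference populations, and run them with the survey's settings. Multiply the proportion of parentals misclassified as hybrids by 150. If fourteen is within the uncertainty of this product, hybridization has not been demonstrated.

The precaution matters because recurrent mutation gives different species alleles of equal length. With ten loci, NewHybrids may mislabel about a tenth of pure individuals, even in converged runs. This is only a rough guide from limited simulations, and stricter cutoffs may do better.

Next, repeat the analysis on subsets and with and without references, and distrust unstable assignments. Compare individuals with Structure at K = 2, leaving disagreements open because Structure can miss hybrids. Ideally, type candidates and references at thousands of SNPs. Recent hybrids will show mixed ancestry and fall between the species on the principal component separating them. Until the calls are confirmed, draw no conclusion that isolation is incomplete.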